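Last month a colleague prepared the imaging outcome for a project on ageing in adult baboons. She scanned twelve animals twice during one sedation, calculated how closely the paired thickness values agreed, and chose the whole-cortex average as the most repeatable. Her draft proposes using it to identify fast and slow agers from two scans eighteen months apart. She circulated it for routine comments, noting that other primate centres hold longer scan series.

Most people would likewise pick the most repeatable measure. Yet separating fast from slow agers also requires real variation in slopes, which averaging reduces along with error. In healthy human adults, the mean consequently does only about as well as a middling region, or slightly better. Whether baboons follow suit needs checking.

She should process everything longitudinally and rescan days to weeks apart, since scans within one sedation can share errors. Halving the variance of the paired percentage differences gives E. From comparable animals with at least four scans across more than four years, she should remove nonlinear age, sex and scanner effects and fit slopes in percent per year. Their variance gives S.

She can then compare measures on S/(S + E/T), where T totals the squared deviations of scan times from their mean. She should repeat this with different centres' data, because rankings are unstable.

Her interval deserves the most attention. Eighteen months gives T of about 1.1, while four years gives 8, cutting slope error variance sevenfold.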